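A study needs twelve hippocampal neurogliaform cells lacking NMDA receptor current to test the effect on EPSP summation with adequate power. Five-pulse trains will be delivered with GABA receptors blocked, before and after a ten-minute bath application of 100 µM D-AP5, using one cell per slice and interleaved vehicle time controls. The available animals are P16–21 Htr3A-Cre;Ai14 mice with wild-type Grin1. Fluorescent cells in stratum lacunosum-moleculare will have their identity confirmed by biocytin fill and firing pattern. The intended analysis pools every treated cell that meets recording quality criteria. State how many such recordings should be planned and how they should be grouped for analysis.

The mice have wild-type Grin1, so the loss of NMDA receptor current comes entirely from the drug. Cre serves only to switch on the fluorescent reporter. Incomplete recombination might leave some neurogliaform cells unlabelled, but it cannot leave a recorded cell resistant to D-AP5. There is consequently no fraction of genetic escapers to allow for when setting the number.

The antagonist has to travel from the reservoir through the bath and into the slice. It is water-soluble and stable, acts extracellularly, and is not appreciably removed by the tissue, so ten minutes at ordinary perfusion rates should suffice. Released glutamate competes with it, but 100 µM is far above the concentration needed to occupy the receptors, and brief five-pulse trains are unlikely to displace much. Differences in GluN2 subunits at this age should not leave a meaningfully unblocked subgroup at that dose. Using one cell per slice also prevents earlier drug exposure from contaminating a baseline.

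Htr3A-Cre labels other interneurons too, but the fills and firing patterns deal with that. Blocking GABA receptors removes changes in inhibition as an explanation, and the interleaved vehicle recordings account for rundown or drift. D-AP5 will reach receptors throughout the slice, so the result describes acute pharmacological blockade, which meets the stated need. Cells may differ in how much their summation changes because they began with different NMDA contributions. That is part of the effect being measured, and sorting them into responders and nonresponders would bias the estimate.

Plan twelve treated recordings that pass the quality and identity criteria, replacing any that fail as you go, with the vehicle controls additional to those twelve. Pool all twelve as a single treated group, calculate each cell's change in summation from its own baseline, and compare those changes with the changes under vehicle. The intended analysis can stand, with no extra recordings for incomplete block.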